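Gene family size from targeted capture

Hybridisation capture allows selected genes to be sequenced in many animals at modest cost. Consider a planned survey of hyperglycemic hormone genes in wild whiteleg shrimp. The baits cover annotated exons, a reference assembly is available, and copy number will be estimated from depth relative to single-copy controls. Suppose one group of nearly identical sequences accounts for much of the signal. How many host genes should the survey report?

Capture recovers a gene and little of its surroundings, yet the surroundings decide how it should be counted. The whiteleg shrimp genome includes multiple copies of a nimavirus about 280 kb long. Its genes include hormone-like and innexin-like ones with open reading frames, conserved domains and predicted introns, and these appear to add to both family counts.

Why would there be so many? Probably each insertion brings another gene copy, although some copies in an assembly may be uncollapsed haplotypes or redundant contigs. The decision does not depend on which explanation holds, since neither involves the host duplicating its own gene.

Classify the targets in the reference before interpreting capture depth.

1. Find all contigs bearing the nearly identical sequences and align them against each other. Follow the shared block for its full extent, which may be hundreds of kilobases. Stopping at the closest genes can miss the virus, because they can look host-like too.
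2. Examine the block with protein searches and with profile searches, which help detect highly diverged viral proteins.
3. Classify copies among several large DNA virus genes, such as DNA polymerase, capsid and envelope genes, as virus-borne. Leave copies with too little surrounding sequence unclassified.
4. For a viral block, first try reconstructing the whole unit. Build a consensus from genomic BLASTN matches and extend it to both ends. Matches above 95% nucleotide identity to the consensus serve for the recent shrimp insertions.
5. Divide total matched length by consensus length to estimate how many copies' worth the assembly holds, and compare this with the assembly's gene count. Parts of the virus can be unevenly represented, so the figures may differ. Assign each gene by its position.

Report copies in distinct, ordinary host sequence as the host family and tabulate viral copies apart. Where captured reads fit both classes equally well, label their depth as a combined signal.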